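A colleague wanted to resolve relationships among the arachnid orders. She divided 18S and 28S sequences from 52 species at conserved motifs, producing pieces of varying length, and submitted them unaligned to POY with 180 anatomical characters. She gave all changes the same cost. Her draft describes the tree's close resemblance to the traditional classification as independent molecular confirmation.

The resemblance cannot count as independent confirmation, because anatomy helped choose the alignment. POY can reposition nucleotides to fit the tree morphology prefers, erasing signs of conflict, and equal costs do not prevent this.

She should rebuild the input around secondary structure. After matching sequences to templates and verifying stems through substitutions that preserve pairing, she should declare all confidently aligned regions prealigned, with gaps as a fifth state. These will usually hold most sites. Only uncertain regions should remain unaligned, one per fragment, with each variable stem tip merged with its loop. Insertions in different helices must never share a fragment. A helix's presence counts as one character, and nucleotides in novel helices without counterparts are omitted. She can then repeat the equal-cost search with morphology at weight one.

She should also check whether strong clades from a molecules-only search vanish in either combined tree. Her original tree will probably be shorter, but freer alignment naturally costs less. The remedy has had little testing, so she should check its stability with another anatomical matrix if possible.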